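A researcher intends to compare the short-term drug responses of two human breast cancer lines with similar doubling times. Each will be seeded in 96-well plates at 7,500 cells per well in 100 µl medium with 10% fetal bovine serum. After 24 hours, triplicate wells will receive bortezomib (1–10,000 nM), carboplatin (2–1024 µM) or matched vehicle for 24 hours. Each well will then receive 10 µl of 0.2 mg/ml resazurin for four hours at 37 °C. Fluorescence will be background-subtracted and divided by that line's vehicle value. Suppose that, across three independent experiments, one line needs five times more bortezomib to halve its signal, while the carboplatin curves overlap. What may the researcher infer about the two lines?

If this comparison turned out wrong despite good blanks and vehicle wells, where would I look? I'd start with the drugs still being present when resazurin goes in, since vehicle wells cannot reveal a direct reaction. The dye is at roughly 70 µM, while bortezomib reaches only 10 µM and probably halves the signal far below that. Carboplatin is more abundant, but it is not an effective reductant under these conditions. Any such chemistry would also be shared by both lines, so I can't get a fivefold difference from it.

Could one line exhaust the dye, flattening the top of its response and looking resistant? Each well contains about 8 nmol. With roughly 15,000–30,000 cells reducing perhaps a few tens of femtomoles each per hour, I estimate that 1–4 nmol is used in four hours. Some compression is possible, but shifting the midpoint fivefold would take severe saturation or very shallow curves. That seems unlikely at this ordinary density, and a cell dilution series would confirm it.

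Then I consider timing. Bortezomib inhibits the proteasome quickly, whereas carboplatin activates slowly and its DNA damage often takes days to kill. Two lines could therefore match at 24 hours and diverge later. That would matter for a claim about eventual survival, but the question is explicitly short term, and similar doubling times remove the main growth-rate bias.

I'd infer that one line is about fivefold less sensitive to bortezomib, measured as loss of resazurin-reducing activity after 24 hours of treatment plus the dye incubation, with no detectable difference in carboplatin response over that window. Provided the carboplatin curves actually fall, this argues for a drug-selective difference rather than general hardiness. If both stay flat, they show only that neither line responded in time. The result does not identify the mechanism or distinguish death from arrest or reduced metabolism.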